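Stray membrane vesicles can capture almost all the amine-directed dye in a preparation of Gag virus-like particles. Because a bulk reading adds both populations together, it greatly exaggerates how well the virus-like particles themselves have been labelled.

Nicotinamide release likewise exaggerates how much hydroxymethylglutaryl peptide the enzyme Sirt4 converts, since this peptide also makes the enzyme break down its cofactor unproductively. Both readings have a second source hidden inside them.

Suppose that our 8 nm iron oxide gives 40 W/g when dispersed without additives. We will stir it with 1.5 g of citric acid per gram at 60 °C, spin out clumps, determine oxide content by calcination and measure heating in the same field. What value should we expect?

A weighed residue is another pooled reading, too large if anything besides the target contributes. Here the counterpart of the vesicles and wasted cofactor is iron etched off by warm citric acid. These complexes and tiny fragments hardly heat, yet calcine to oxide. Often they hold about half the iron, so expect roughly 20 W/g even if the surviving cores heat equally well. To obtain their real value:

1. Measure a frozen, known volume of final fluid up to 5 T.
2. Subtract water and holder, and extrapolate the high-field line to zero field.
3. Divide this spontaneous moment by aliquot volume and about 50 A·m²/kg to get magnetic oxide concentration.
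4. Normalize power to the magnetic mass heated, retaining calcination as a cross-check.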